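Dear Tomas,

Anyone displaying a receptor on yeast would naturally assume that keeping its whole outer region is safest. Yet a small oily segment at the end can spoil display, probably by trapping the protein inside the cell, and the shorter construct does better.

Biochemists likewise expect less binding after deleting a binding domain. With talin they can get more, possibly because the deletion unfolds a closed arrangement and makes spare sites accessible.

Either way, less molecule gives more activity, apparently because something was holding the remainder back.

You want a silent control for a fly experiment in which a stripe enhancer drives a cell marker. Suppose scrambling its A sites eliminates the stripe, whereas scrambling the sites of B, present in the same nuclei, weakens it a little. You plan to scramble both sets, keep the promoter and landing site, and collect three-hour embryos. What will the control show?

Your second change is like trimming the receptor or opening talin: it could lift a restraint. If B's sites are what silence the A mutant, scrambling them will bring the stripe back, and your negative control will express the marker. Those protein examples can't tell us whether this enhancer behaves so, but at least one fly enhancer does.

Sites whose mutation eliminates expression may be fending off a repressor, and that repressor can pass for a weak activator when tested alone. Please treat both roles as undecided. Stain the double beside the wild type and both singles in one batch, using a co-stained reference. If the stripe reappears, infer counter-repression and use the A single mutant as your control. Adopt the double only once you have seen it stay blank.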